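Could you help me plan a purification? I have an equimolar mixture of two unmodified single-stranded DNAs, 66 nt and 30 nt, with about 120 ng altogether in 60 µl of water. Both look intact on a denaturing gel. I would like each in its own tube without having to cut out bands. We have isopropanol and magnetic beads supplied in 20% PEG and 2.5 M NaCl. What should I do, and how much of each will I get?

Bind them in two rounds at 7.5% PEG. A single cleanup near 40% isopropanol may sound strong enough to catch both, but almost all of the 30-mer stays dissolved. It needs about 53% before even half binds.

1. Calculate each total volume as V = 60/(0.625 − Q/100), where Q is the isopropanol percentage. Bead suspension makes up 0.375V and pure isopropanol QV/100.

2. Start at 38% by adding 92 µl of beads and 93 µl of isopropanol. After binding, save the supernatant, then wash and elute the beads. Expect most of the 66-mer and very little 30-mer.

3. Bring the supernatant to 54.5%. Using the original 60 µl, V is 750 µl, so add another 189 µl of beads and 316 µl of isopropanol. Expect slightly more than half of the 30-mer, contaminated by any 66-mer missed earlier.

Bead formulations can differ, so rehearse with each oligo alone at the chosen concentration and three points either side, measuring recovery by fluorometry. Check both final fractions on a gel.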